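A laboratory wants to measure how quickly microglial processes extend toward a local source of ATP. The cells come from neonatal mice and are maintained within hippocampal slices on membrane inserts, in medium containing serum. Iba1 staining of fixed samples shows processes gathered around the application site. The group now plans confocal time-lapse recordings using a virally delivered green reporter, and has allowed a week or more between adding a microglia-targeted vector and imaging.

The design follows from what produces a usable image. A vector must reach a microglial cell, enter it and deliver its genome to the nucleus. That genome must become double-stranded, and reporter must accumulate. Approximately, then:

Usable cells = microglia present × fraction reached × fraction of those transduced × fraction of those bright enough on imaging day.

For neonatal mouse microglia isolated by shake-off and grown in serum, the last two terms are easily underestimated. There, single-stranded AAV-DJ with CBh, at 5 × 10^4 genomes per cell, can give even expression in two days, making special capsids and long waits unnecessary. That finding comes from one laboratory, others have mixed results, and it needs checking wherever it is used.

These microglia, however, sit within slices. Tissue restricts the fraction reached, and the permissiveness of isolated cells cannot be assumed. Neurons and astrocytes also take up vector, so a ubiquitous promoter would label them and obscure microglial processes. The group's conventional plan is therefore appropriate, and each step follows from the terms above.

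1. To favor entry and specificity, use a capsid developed for microglia, with a microglia-selective expression cassette.
2. Since the genomes reaching each cell are unknown, dose per slice. Volume equals the desired genomes divided by titer. Pilot the supplier's suggested dose and threefold on either side.
3. To find when the signal is sufficient, inspect slices at about one week and every few days afterward.
4. Stain pilot slices for Iba1. Count both the fraction of microglia labeled and the fraction of labeled cells that are microglia.
5. Compare morphology and inflammatory transcripts with untreated slices, and retain the lowest dose that resolves individual processes.
6. Record a baseline, apply ATP or vehicle, and calculate extension speed as tip displacement toward the source divided by elapsed time. Summarize by animal, because slices from one pup are not independent.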